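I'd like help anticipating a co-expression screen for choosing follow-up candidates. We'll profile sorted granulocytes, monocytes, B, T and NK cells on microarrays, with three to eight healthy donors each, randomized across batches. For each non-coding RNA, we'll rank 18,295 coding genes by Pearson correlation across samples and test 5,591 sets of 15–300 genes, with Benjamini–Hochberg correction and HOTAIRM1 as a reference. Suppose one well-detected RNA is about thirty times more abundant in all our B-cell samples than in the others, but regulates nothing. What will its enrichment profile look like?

A thirtyfold difference between B cells and everything else will dominate this RNA's variance, so Pearson correlation will effectively rank coding genes by B-cell specificity. CD19, MS4A1, CD79A and PAX5 should sit near the top.

Could that ranking be peculiar to your few donors or your array? Donor or probe effects would have to rival the lineage difference, which is implausible for a well-detected RNA elevated in every B-cell sample, with batches randomized. Marginal sets might shift, but new donors or RNA sequencing should recover the same leading ones.

Expect strong positive enrichment for B-cell receptor signaling, B-cell activation and differentiation, and probably MHC class II presentation, with many overlapping sets passing Benjamini–Hochberg correction. Myeloid, T-cell and cytotoxicity sets will tend toward negative enrichment. The profile could look as convincing as HOTAIRM1's myeloid one, even though this RNA regulates nothing, because shared lineage expression produces real correlations. The screen will correctly identify it as B-cell associated, and distinguishing it from a regulator will take perturbation in your follow-up.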